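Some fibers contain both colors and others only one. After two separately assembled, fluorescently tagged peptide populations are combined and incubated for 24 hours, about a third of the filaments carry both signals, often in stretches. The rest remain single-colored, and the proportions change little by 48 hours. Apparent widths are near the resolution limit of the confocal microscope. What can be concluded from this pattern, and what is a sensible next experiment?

The pattern shows that the two populations associate, but it doesn't establish molecular mixing. At confocal resolution, two fibers lying together look like one. The plateau argues against ongoing, rapid exchange throughout the sample, but doesn't prove equilibrium.

Three explanations are worth separating:

- Bundling is my first suspect. Colors should overlap, with higher total intensity and occasional forks.
- End-to-end joining or growth from existing ends would give adjoining color blocks of constant width.
- Local subunit exchange would give patches of the second color within a single fiber.

I'd next run two-color STORM or STED immediately after mixing and at 24 hours, with AFM or TEM on the same samples, since tight bundles can escape even super-resolution. Include single-color samples for bleed-through and a sample mixed before assembly as a co-assembled reference. Keep labeling near 1%, deposit sparsely and score at least 100 filaments per condition.

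For a quick check first, dilute tenfold in the same buffer, pipette gently and reimage. A fall in the two-color fraction favors loose bundling, as does seeing it immediately after mixing.

Without super-resolution, follow FRET over time if your dyes are a suitable pair. A rise toward the premixed reference supports exchange, whereas bundles and joined blocks should give much less.

If the peptides differ and you go on to quantify their mixing, repeat with the dyes swapped, since the tags themselves may shift how well they mix.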